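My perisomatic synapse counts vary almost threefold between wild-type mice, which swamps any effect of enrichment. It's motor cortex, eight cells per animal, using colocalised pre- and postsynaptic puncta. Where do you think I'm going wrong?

My best bet is that differences in fixation and staining are being turned into differences in count by your threshold. Threefold is much more than I'd expect biologically among wild types. Postsynaptic markers such as gephyrin are especially sensitive to fixation, and requiring two markers compounds the losses in each.

Your existing images should tell you. Plot each cell's count by animal, then against staining batch, depth in the section and neuropil puncta density, checking each channel separately. If neuropil and somatic counts rise and fall together, suspect staining or detection. If counts drop with depth, it's antibody penetration. If the neuropil is steady but cells scatter widely within each mouse, look at sampling.

For staining, standardise the perfusion and post-fix (2 to 4 hours in 4% PFA is a good start), and process both housing groups together from one antibody mix. Image at a fixed depth, about 2 to 8 µm below the surface, and detect puncta relative to local background using one rule throughout. Overfixed tissue may improve with citrate retrieval, applied to every animal.

Sampling is the next suspect. Large layer 5b neurons carry far more perisomatic synapses than small pyramidal cells, so a different mix among eight cells can move the mean considerably. Stick to one layer and cell class, normalise to the membrane area or perimeter sampled, and aim for 15 to 20 cells across three sections.

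Also check your colocalisation rule. Pre- and postsynaptic puncta sit beside each other, so strict overlap is very sensitive to threshold. Try a centre-to-centre distance of up to about 0.5 µm, checked against blind manual counts. If you use gephyrin, report boutons and their gephyrin-positive fraction separately, since real somatic synapses can lack detectable gephyrin in proportions that vary between cells. Evidence on the extent is mixed, so check a subset with a GABA-A receptor α1 stain.

Before repeating everything, restain your two highest and two lowest mice together. If they converge, the staining run or sampling was responsible. If the gap persists throughout the neuropil, suspect fixation and fall back on VGAT boutons alone, which are more tolerant. Any remaining variation between mice calls for more animals.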